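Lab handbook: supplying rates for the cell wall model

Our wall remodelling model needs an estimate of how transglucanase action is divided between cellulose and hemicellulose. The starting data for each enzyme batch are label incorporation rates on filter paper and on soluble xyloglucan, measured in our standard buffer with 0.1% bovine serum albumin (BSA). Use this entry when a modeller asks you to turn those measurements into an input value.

1. **Hold back the standard-buffer ratio.** It may badly understate cellulose activity, probably because fibres trap enzyme, and every simulation would inherit that error.

2. **Repeat both assays at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA.** Use 20 µl per 20 mg of paper throughout. Including xyloglucan separates a surface effect, which lifts only the paper rate, from stabilisation, which lifts both.

3. **Measure retention at every dose.** Keep enzyme on humid paper overnight without acceptor, elute for six hours in buffer, and assay on xyloglucan. Divide by the activity of enzyme processed identically without paper. If this fraction grows with BSA, adsorption is the likely cause.

4. **Take the ratio at the lowest dose giving near-maximal paper activity.** Expect roughly 3%, but trust your own curve, because the evidence covers only one enzyme.

5. **Record BSA, temperature and paper pretreatment.** All affect the ratio, and alkali treatment can raise paper activity around tenfold.

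6. **Ask the modeller to try lower values too.** Cellulose's share in real walls can be considerably smaller, so the ratio alone cannot predict it.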